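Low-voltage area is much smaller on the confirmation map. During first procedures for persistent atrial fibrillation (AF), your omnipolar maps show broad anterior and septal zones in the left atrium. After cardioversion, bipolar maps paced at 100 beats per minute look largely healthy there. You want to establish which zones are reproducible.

Acquire bipolar maps at both 600 ms and 250 ms before ablating, using one catheter, pacing site and set of settings. Require 1:1 capture and pause for falling blood pressure. Slow pacing lets rate-dependent tissue recover its voltage, so disappearance does not demonstrate artefact. Roughly nine in ten missing zones may return at the faster rate. Using a 0.5 mV cutoff, call zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal on both maps. Without fast pacing, missing zones remain indeterminate.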